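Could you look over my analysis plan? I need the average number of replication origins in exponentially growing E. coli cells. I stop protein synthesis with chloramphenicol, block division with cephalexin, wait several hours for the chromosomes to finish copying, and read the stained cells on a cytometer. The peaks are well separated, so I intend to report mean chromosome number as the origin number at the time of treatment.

That mean could overstate your origins by something like a quarter. Although translation ceases almost instantly, chloramphenicol lets origins fire for longer than rifampicin does, and the resulting chromosomes form equally clean peaks. Regard your present value as a ceiling.

Treat a new culture simultaneously with 300 µg/ml rifampicin and 36 µg/ml cephalexin, wait about four hours, and report that sample's mean chromosome number. The effect has not appeared consistently across laboratories, so test yours by splitting the culture and running chloramphenicol plus cephalexin alongside.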